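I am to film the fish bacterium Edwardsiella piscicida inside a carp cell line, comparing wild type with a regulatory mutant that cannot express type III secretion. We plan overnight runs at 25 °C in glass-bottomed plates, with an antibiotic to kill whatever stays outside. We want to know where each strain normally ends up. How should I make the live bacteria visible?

Whatever I choose will be at work inside the bacteria whose behaviour I mean to call normal. Labels can redirect a living process without making anything look ill. In Toxoplasma, a strong lipid-binding probe can produce the very spot that it marks, probably by withholding the lipid from its job, and the parasites grow happily throughout.

My instinct would be to induce GFP with arabinose in both strains after the antibiotic, so that dead bacteria stay dark. But induction could be my lipid probe, with secretion as the casualty. In Pseudomonas aeruginosa, it can cut type III secretion and cytoplasmic spread by an unknown mechanism, so that wild type resembles the null. For Edwardsiella that is only a suspicion, but it could lead me to underrate secretion.

I'll start with a secretion-promoter GFP reporter in wild type and keep induction for the mutant. First I'll compare wild-type location under each label. I'll also run secreted proteins on a gel, with and without plasmid and arabinose, normalised to culture density. A shared label is acceptable only if both tests show no loss. Since the reporter misses bacteria with secretion off, I'll count the whole population by inside/outside antibody staining of parallel fixed wells.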